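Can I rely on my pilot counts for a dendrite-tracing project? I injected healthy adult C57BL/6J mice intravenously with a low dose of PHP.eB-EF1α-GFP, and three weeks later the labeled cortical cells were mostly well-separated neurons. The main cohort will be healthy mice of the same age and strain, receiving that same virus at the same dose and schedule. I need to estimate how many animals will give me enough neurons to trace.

Yes, use them. A GFP pilot can mislead when it stands in for a vector with therapeutic cargo, or when healthy animals stand in for injured ones, because cargo and injury can each change which cells express it. Your main cohort gets the very same GFP vector under the same conditions, so the pilot already measures what you need. Divide the number of neurons required by the traceable neurons per pilot mouse and round up. Then allow your usual margin for failed injections and enough mice for biological replication.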